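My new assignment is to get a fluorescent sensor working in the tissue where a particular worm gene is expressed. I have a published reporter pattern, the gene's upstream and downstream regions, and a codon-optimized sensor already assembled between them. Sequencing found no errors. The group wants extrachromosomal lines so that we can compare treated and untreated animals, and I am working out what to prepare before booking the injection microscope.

I should first find out what that published reporter contained. If it was the whole gene, our design may have discarded intronic regulatory elements. I am thinking of glb-12, whose flanks give somatic gonad expression only when its native introns are present. Synthetic ones do not do the job, and correct sequencing would never warn me.

The remedy costs only a few PCRs. For glb-12, the products cover intron 1, introns 2–3 and intron 4. For an untested gene, I will amplify every intron in short pieces, letting neighbors share a product. After purification, each goes in at 2–6 ng/µL with my existing sensor cassette, preferably linear, at 50 ng/µL and a marker.

Support for this comes from just one gene, so I will inspect at least ten worms from several lines against a genomic reporter and unsupplemented lines. Only animals with obvious signal in the target tissue will be measured. If the flanks alone already give the right pattern, I can skip the fragments.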